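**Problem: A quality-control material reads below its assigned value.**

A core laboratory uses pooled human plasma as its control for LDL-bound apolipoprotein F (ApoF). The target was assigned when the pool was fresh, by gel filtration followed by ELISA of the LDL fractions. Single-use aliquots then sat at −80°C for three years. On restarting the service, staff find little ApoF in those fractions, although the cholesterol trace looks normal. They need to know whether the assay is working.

**Likely cause.** Such readings arise when ApoF dissociates from LDL during prolonged freezing. Fresh plasma carries it on LDL and in a 470 kDa HDL-associated complex. Over months to years, the LDL share shifts to a new peak near 96 kDa, while the 470 kDa share appears to stay put. A working assay will then find almost nothing in the LDL fractions. Single-use aliquots offer no protection, and a quick freeze-thaw test will not reproduce this slow change.

**Remedy.**

1. Thaw an aliquot and reserve some for total ApoF and lipids. Pass the rest through a 0.45 µm filter.
2. Apply 250–500 µL to tandem Superose 6 columns and collect 1 mL fractions.
3. Find LDL from the cholesterol trace and the 96 kDa position from size standards.
4. Extend the ELISA to all fractions, starting before LDL and finishing after albumin.
5. Draw boundaries at the valleys between the three ApoF peaks. Within each, sum concentration multiplied by fraction volume.
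6. **Add the 96 kDa amount to the LDL amount**, keeping the 470 kDa amount out. Divide by the plasma volume applied and compare this result with the target.
7. If the target is expressed per particle, divide the combined ApoF by apoB from the complete LDL peak, both in moles.

**Interpretation.** A sum near the target points to storage as the explanation. If the three peaks fall more than about 10% short of unfractionated ApoF, investigate column losses. If unfractionated ApoF is itself unexpectedly low, check the ELISA. Fresh plasma run alongside should give only the two original peaks.

**Limits.** Evidence for this reconstruction is thin, and exact recovery in any one material is not assured. Do not recalibrate against it or adopt a fixed multiplier. For an LDL-only control, use plasma that is fresh or frozen for no more than two months.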